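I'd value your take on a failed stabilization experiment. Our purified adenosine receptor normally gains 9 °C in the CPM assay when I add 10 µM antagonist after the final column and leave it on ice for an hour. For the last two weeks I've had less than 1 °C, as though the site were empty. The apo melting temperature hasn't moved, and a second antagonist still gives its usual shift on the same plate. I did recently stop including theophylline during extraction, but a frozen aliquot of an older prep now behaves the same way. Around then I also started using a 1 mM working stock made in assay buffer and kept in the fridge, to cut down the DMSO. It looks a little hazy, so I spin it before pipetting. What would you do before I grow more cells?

Your antagonist has most likely precipitated from the cold aqueous working stock, and you are spinning it out before pipetting. Hold off on growing cells. The unchanged apo melting temperature and normal shift with the second antagonist show that the receptor is competent, and the older prep's failure argues against theophylline being responsible.

1. Go back to a clear DMSO stock, or preferably dissolve fresh powder at 10 mM. Make a 1 or 2 mM intermediate in DMSO and add it directly to the receptor in detergent buffer, mixing promptly. That gives 10 µM with only 1% or 0.5% DMSO.

2. Run one plate with existing protein, comparing vehicle, fresh antagonist, the spun working stock and the second antagonist. Use triplicates, matched DMSO and your usual hour on ice, with compound-only wells to check for fluorescence. If fresh compound restores about 9 °C and the supernatant does not, the stock is the culprit.

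3. For direct confirmation, dissolve the pellet in DMSO and compare it and the supernatant with a fresh standard by UV absorbance or HPLC. Compound in the pellet confirms precipitation. Little in either suggests adsorption to the tube or degradation, and dropping the aqueous stock fixes those too.

4. If the original DMSO stock also fails, use fresh powder. If that fails, check its identity and purity by LC-MS or try another lot before changing the purification.

From then on, keep single-use DMSO aliquots at −20 °C, warming them fully before opening and checking that they are clear. To cut solvent further, add the 10 mM stock at 1:1,000 to a receptor master mix, which gives just 0.1% DMSO. Discard the hazy stock after testing, since resuspending it will give unreliable doses, and repeat any other experiments that used it over the last two weeks.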